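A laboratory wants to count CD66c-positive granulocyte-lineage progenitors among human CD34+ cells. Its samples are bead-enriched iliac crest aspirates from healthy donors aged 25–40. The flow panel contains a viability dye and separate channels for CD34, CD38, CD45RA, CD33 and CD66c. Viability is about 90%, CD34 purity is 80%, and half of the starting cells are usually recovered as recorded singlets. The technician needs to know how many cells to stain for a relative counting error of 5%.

These cells come from adult bone marrow, where CD66c is expected on a small, granulocyte-committed share of CD34+ cells. That expectation fails in second-trimester fetal liver, where CD66c and CD33 are broadly expressed and must be mapped against stem cell markers before they are used for exclusion. No fetal tissue is involved here, so the ordinary calculation for a small positive gate applies.

1. Begin with how events arise. Cells pass the laser approximately independently, and each has a small chance of falling in the gate. The count, n, is therefore approximately Poisson, with standard deviation √n.

2. Divide that deviation by the count to obtain the relative error, 1/√n. Setting this to 0.05 gives n = 400 positive events.

3. Follow the losses. Of N starting cells, a fraction r is recorded, a fraction v of those is alive, a fraction p of those carries CD34, and a fraction f of those carries CD66c. Thus n = N × r × v × p × f, which rearranges to N = n/(r × v × p × f).

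4. Insert a planning frequency. A few percent is reasonable for this tissue, so take f = 0.02. Then N = 400/(0.5 × 0.9 × 0.8 × 0.02), or about 56,000 cells. Staining 100,000 leaves a margin, with further cells set aside for controls.

5. Block Fc receptors, stain and acquire. Gate live CD34+ singlets, and place the CD66c boundary with a fluorescence-minus-one control.

6. Divide positive events by CD34+ events for each donor, and interpret the positive tail in the usual way.

The 2% figure only sizes the tube, and the run itself supplies the actual frequency for these donors and this clone. If a sample gives fewer than 400 positive events, acquire more cells or report its larger counting error.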